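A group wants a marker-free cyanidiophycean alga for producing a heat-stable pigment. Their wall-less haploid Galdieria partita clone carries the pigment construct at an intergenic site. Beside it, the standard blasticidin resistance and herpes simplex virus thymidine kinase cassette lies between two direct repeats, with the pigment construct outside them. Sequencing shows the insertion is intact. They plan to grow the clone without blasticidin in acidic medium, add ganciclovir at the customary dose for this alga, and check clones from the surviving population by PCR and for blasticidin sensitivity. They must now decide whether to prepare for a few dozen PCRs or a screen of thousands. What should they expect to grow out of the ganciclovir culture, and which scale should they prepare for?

A cell can survive ganciclovir here in two main ways. It can recombine the direct repeats and lose the whole cassette, or it can damage the kinase gene and keep the rest. The size of the screen depends on the ratio of those events, since the drug deals with cells that have done neither.

Recombination between nearby repeats is usually more frequent than an inactivating mutation in one small gene, and this alga is competent at homologous recombination. Sequencing shows that the starting insertion is intact. The clone is haploid, so no second copy remains to keep a recombinant sensitive, and the pigment construct lies outside the segment that is lost.

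Now consider the medium. Warm acid supports growth, but it can also degrade a drug or alter its uptake. Ganciclovir, however, lacks the ordinary sugar linkage that makes purine nucleosides so vulnerable to acid, and the customary dose for this alga should already allow for such conditions. Having no wall should not hinder entry.

Ganciclovir itself can damage DNA once phosphorylated, which might create kinase mutants, but stalled replication also encourages recombination. Activated drug could harm neighbours, yet it is charged and these cells are separate in suspension. Withdrawing blasticidin lets marker-free cells accumulate before selection. It might also permit silencing of the cassette, but nothing given suggests silencing stable enough to dominate. The pigment could burden growth, though that burden falls on both kinds of survivor alike.

An early kinase mutant could take over a culture by chance, but that is a minority risk. Even if only one survivor in five were correct, two dozen clones would almost certainly include one.

I expect mostly marker-free, blasticidin-sensitive cells that retain the pigment construct and one repeat, perhaps with some kinase mutants among them. Prepare for a few dozen PCRs, and I am quite confident that will suffice. Keep the two planned checks, placing the primers outside the repeats so that excision gives a positive, shorter band.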